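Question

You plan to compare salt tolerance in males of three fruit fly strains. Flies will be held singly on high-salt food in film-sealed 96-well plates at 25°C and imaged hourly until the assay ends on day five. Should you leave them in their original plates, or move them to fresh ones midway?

Model answer

Different strains share one housing arrangement, which can distort a ranking if it suits some less than others. In lifespan assays, sealed wells changed only weekly cause early deaths in certain strains, apparently through condensation rather than drying food. Replacement every 2–3 days helps those strains, while larger wells do not. Such deaths, if they occurred here, would be misread as salt sensitivity.

However, that problem concerns flies kept in wells for several weeks. This experiment ends after five days, comfortably within the roughly ten days for which stress assays can work without transfers. Moving the flies would add handling and interrupt the imaging.

Leave them in their original plates. Dispense about 170 µL of food per well, let it cool and surface-dry as usual, load the flies, and record straight through to day five.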